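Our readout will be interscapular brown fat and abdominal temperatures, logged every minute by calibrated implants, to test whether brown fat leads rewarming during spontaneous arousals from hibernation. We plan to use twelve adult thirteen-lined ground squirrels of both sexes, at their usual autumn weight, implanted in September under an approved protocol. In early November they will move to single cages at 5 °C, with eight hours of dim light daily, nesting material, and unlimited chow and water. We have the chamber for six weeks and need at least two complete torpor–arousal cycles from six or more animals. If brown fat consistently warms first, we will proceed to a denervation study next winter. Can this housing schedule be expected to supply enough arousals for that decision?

The requirement is two complete cycles from at least six of twelve animals within 42 days. This depends on how soon torpor begins and how long each cycle lasts.

Laboratory hibernation is commonly induced with cold, darkness and food withdrawal, whereas this schedule retains food and a short day. Those differences would matter in a species that needs an energy shortage or weeks of photoperiodic preparation. Thirteen-lined ground squirrels, however, are seasonal hibernators driven by an internal annual rhythm. By November, fattened adults have largely lost their appetite and can enter torpor with food present, even in a warm room. Chow may delay a few individuals, but it should not prevent hibernation at 5 °C. Eight hours of dim light is likewise a weak obstacle to a seasonally prepared animal in a nest.

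Surgery could delay entry if recovery were incomplete, but September implantation leaves at least a month for healing. The animals are at their usual autumn weight, and adults of both sexes hibernate at this season.

The remaining constraint is time. Early bouts typically last several days and lengthen towards one or two weeks, separated by less than a day of warmth. Allowing two weeks for entry and twelve days per cycle gives two cycles by day 38. That is a fairly conservative case, since the first bouts are usually shorter, and only half the animals need to meet the requirement. Earlier entrants should provide three or more cycles.

Those arousals must also be readable. Rewarming takes roughly two to three hours, so logging every minute with calibrated implants should resolve a brown fat lead of several minutes or more. A consistent lead would not prove that brown fat is necessary, but that is the question the denervation study would address.

The schedule can therefore be expected to supply at least twelve arousals from six animals, and probably considerably more. The study should go ahead with the housing as proposed.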